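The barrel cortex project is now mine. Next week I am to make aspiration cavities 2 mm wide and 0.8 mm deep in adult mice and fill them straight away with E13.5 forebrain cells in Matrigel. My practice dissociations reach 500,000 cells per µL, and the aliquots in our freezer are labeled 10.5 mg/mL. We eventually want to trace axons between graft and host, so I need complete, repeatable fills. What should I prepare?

The decision that matters most is the dilution. My instinct is to stay above 3-4 mg/mL and add some extra Matrigel for security. In this preparation, that can backfire, since 1:2 and 1:3 mixes are prone to irregular graft sizes and gaps just where my axons need to cross.

I will combine 5 µL of Matrigel with 20 µL of medium on ice and resuspend the pellet to density in that. This 1:4 carrier contains 2.1 mg/mL and should still hold the cells, perhaps because they are crowded and walled in.

Each cavity takes π × 1² × 0.8, or about 2.5 µL, once bleeding has stopped, with roughly 0.5 µL more for absorption. I will budget 30 minutes for setting and won't worry if it is still liquid at ten.

Other groups have had mixed results, so a pilot at 1:3, 1:4 and 1:5 comes first. After two weeks I will assess size, consistency and border contact. I will count vessels separately, because the thinnest mix might vascularize better despite making less tissue.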